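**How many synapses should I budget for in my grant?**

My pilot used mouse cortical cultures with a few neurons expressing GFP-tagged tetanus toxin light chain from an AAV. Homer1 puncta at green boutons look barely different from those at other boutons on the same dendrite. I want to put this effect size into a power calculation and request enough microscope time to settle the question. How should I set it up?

**Best answer:** Get a new effect size first. Traces of toxin can cleave VAMP2 without visible GFP, so your comparison boutons may include many silent ones that no threshold will exclude. If half are silent, you see about half the effect, and extra imaging only sharpens that wrong estimate. The prevalence is poorly established, so check yours with an antibody against uncleaved VAMP2. Repeat the pilot with same-day sister cultures given GFP-only virus, keeping both infections sparse. Compare green boutons with green boutons, then use that difference to budget coverslips across independent preparations.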